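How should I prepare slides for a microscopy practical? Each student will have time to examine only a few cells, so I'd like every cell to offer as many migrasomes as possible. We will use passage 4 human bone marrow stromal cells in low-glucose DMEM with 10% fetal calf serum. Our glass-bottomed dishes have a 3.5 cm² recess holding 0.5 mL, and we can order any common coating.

Best answer: Your job is to maximise something that is best known from one way of making it. It is tempting then to optimise that way and assume the total will follow, which can fail if there is a second way with different needs.

Migrasomes are known as things that moving cells leave behind, so most people would order fibronectin. But stromal cells that go nowhere make them too, on fibres left as their margins withdraw. On fibronectin, expect only about a third of cells to carry any, so students could easily spend their turn on bare cells.

Order poly-L-lysine. On the limited evidence available, it gives more migrasomes per cell in this system than the usual matrix proteins, probably by holding fibres down better. Cover each recess with 0.5 mL at 35 µg/mL to get 5 µg/cm². Seed sparsely, fix with paraformaldehyde at about 24 hours and stain with fluorescent wheat germ agglutinin. Rehearse beside a fibronectin dish to see how much you gain, and tell the students to search all around each cell.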